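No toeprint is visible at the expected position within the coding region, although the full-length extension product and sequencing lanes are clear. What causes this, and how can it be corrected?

Most likely, too few ribosomes are reaching or staying at the site, since clear full-length product and sequencing lanes show that primer extension works.

Run a known stalling template alongside your own template with about 50 µM thiostrepton, which traps ribosomes at the start codon. If both fail, replace the translation mix and check that extension contains about 10 mM magnesium. If only yours fails, improve its ribosome binding site or reduce nearby structure.

If both work, the stall is probably weak or brief. Titrate any required drug or ligand, sample at 5, 15 and 30 minutes, and extend immediately at 37 °C without heating first. If your site is an early acidic motif rescued by EttA, ribosomes may instead be falling off, so try trapping them with ATPase-deficient EttA-EQ2, using a motif-neutralised template as the control.

Also check where you're looking, as the toeprint lies 16 to 17 nucleotides downstream of the first base of the P-site codon, counting that base as 1.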